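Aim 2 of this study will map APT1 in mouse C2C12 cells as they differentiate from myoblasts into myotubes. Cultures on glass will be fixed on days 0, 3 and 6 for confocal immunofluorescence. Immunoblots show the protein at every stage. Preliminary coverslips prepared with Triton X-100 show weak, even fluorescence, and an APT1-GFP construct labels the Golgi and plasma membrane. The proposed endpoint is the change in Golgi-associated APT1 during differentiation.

An immunofluorescence image forms only where antibody can reach its epitope in crosslinked cells. For endogenous APT1, Triton may leave that site hidden, so weak fluorescence could be entirely nonspecific. Denaturation exposes a largely mitochondrial pool in human cells. The GFP pattern is probably tag-driven and will not define our endpoint.

After paraformaldehyde fixation and quenching, we will substitute antigen retrieval for permeabilization. Samples will spend 30 minutes in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA, then 5 minutes at 95°C, fully covered. They will be cooled, washed at least three times in PBS, blocked overnight in 0.5% BSA and immunostained.

Reports from other groups are mixed, and mouse muscle cells may behave differently. We will therefore first process control and Lypla1 knockdown cultures with both retrieval and Triton, accepting only staining lost on knockdown. We will also check that myotubes stay attached and markers survive.

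The endpoint will be overlap with TOM20 and GM130 at each stage, corroborated by blotting gradient-purified mitochondria.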